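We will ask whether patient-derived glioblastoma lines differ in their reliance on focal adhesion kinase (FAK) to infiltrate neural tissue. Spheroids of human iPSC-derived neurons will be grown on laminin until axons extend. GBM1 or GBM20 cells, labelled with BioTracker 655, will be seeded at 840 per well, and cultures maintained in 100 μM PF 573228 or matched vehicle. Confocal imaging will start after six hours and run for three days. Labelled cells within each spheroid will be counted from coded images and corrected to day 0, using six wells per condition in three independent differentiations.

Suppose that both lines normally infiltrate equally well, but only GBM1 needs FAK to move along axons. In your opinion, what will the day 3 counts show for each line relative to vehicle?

Let's start with where this kind of inhibitor test comes from. It was worked out on cells crossing plastic, filters or matrix, where the track is inert and the drug can only affect the traveller. Here our track is alive. Axons on laminin use integrins and FAK for growth cone adhesion and extension, and we are bathing them in inhibitor for three days. Established axons may persist, but stalled growth, retraction or detachment would reduce access to the spheroid for both lines, whichever needs FAK itself.

Next, we should look at the dose. PF 573228 inhibits cellular FAK at roughly 0.1 to a few micromolar, so 100 μM is far beyond its selective range and may exceed its solubility in medium. Effects on other kinases, and thus on GBM20 motility and neuronal health, are likely.

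Could we also simply kill the tumour cells? To preserve a clean contrast, GBM20 would have to survive, divide and move almost normally throughout. At this exposure, arrest or death could plausibly remove a large share of the count. Dead cells can retain dye, so labelled objects do not prove viability. Correcting to day 0 removes none of these later effects, and that baseline already includes six hours of drug.

So we should expect day 3 counts below vehicle for both lines. GBM1 may fall further, but GBM20 is unlikely to be spared, and its drop would not show that it needs FAK. We should titrate over roughly 0.1 to 10 μM, choosing the lowest dose that suppresses FAK Y397 phosphorylation while preserving tumour viability and axons. Spheroids pretreated and washed before seeding would reveal lasting track damage. The cleanest test is to deplete FAK in the tumour cells alone, where we would expect GBM1 to fall and GBM20 to stay near control.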